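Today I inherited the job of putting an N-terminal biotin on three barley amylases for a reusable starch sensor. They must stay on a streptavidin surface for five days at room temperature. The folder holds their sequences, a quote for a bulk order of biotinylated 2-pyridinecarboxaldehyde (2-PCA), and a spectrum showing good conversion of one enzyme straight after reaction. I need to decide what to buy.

What I need is correctly placed biotin on day five. One fresh spectrum cannot promise that, and selectivity and stability change with each enzyme–reagent pair.

After checking for free termini and no proline at position two, I will try every amylase with two different 2-PCAs, a triazolecarbaldehyde and an oxazoline. I will start with 50 µM protein and 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C, taking intact spectra before and after 24 hours of dialysis at 4 °C.

Surviving double additions would make me doubt the singles too. A 2-PCA can persist at sites that are neither terminus nor lysine, and might remain there after the intended label leaves. Evidence for such adducts is narrow, so I will check suspect samples by digestion and tandem mass spectrometry.

Next come five days at room temperature, plus a refrigerated set, with dialysis so released biotin cannot reattach. Loss is 1 − (current labeled fraction / initial labeled fraction). Each amylase gets its own winner, confirmed with the biotin version before I order.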